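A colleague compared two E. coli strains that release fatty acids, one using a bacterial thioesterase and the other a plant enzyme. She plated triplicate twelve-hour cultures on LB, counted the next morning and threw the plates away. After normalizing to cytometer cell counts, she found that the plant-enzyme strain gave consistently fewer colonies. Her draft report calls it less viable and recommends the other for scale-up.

**Review:** These counts cannot separate poor survival from slow recovery. Under fatty acid stress, colonies may keep emerging for some five days, on a schedule that varies with the enzyme, and the slower strain sometimes proves far more viable.

She should replate, count after one night at 37°C, then recount daily at room temperature without letting the agar dry. Five days is only a thinly supported guide, so she should allow at least that and require two straight days without new colonies in either strain. Her recommendation should rest on those final counts per cell.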